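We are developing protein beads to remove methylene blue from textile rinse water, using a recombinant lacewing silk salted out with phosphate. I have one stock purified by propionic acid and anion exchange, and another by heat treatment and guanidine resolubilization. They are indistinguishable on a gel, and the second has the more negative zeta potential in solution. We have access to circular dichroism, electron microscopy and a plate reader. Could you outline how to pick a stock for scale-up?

Base the choice on the finished beads. Methylene blue is cationic, which makes the more negative stock look attractive, but the order can flip as silk assembles. Acid-extracted silk that bypasses guanidine can give beads roughly twice as negative, with uptake of a cationic compound higher by half or more. The evidence is slim and may not extend to your silk or dye, so test it as follows.

1. Compare the dissolved stocks by circular dichroism, both at about 1 mg/ml, because dilution increases disorder. Extra beta-sheet could change packing and which residues are exposed, although nonprotein contaminants might also affect the beads. Do this first, since assembly can conceal a structural difference.

2. Make both sets on the same day at equal protein concentration, mixing one part silk with ten parts 2 M potassium phosphate, pH 8. Wash them. More dilute silk gives smaller beads, but should not be relied on to even out charge.

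3. Measure bead zeta potential in 10 mM NaCl and take electron micrographs. Treat the more negative, more porous set as your provisional favorite.

4. Run the deciding test. Mix 1 mg of beads overnight with 1 ml of 25 µg/ml methylene blue in water, spin, and read the supernatant against standards. Uptake equals (initial concentration − final concentration) × volume / bead mass. Include bead-free blanks and parallel tubes with net-neutral rhodamine B. An improvement for methylene blue alone points to charge rather than just extra surface, though hydrophobic binding may contribute too.

5. If the acid stock performs better, scale it up unchanged. Should you need smaller, smoother beads, precipitate it with 20% ammonium sulfate, dissolve the pellet in 6 M guanidine thiocyanate, and dialyze against 10 mM Tris, pH 7.5. Then repeat steps 2 to 4, because the advantage may or may not remain.

Finally, confirm uptake in real rinse water and measure dye leakage separately.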